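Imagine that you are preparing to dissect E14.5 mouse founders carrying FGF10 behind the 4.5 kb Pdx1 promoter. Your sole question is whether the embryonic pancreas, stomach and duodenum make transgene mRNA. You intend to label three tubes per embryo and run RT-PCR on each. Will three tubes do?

They will. You may recall that this construct is also active in lung and distorts it in roughly half of founders. That matters when you claim restricted expression, explain deaths at birth, or choose lung as a negative control.

But look at today's question. It concerns RNA made in three named organs, and those organs supply the answer whatever the lung does. Use transgene-specific primers, include matching tissues from nontransgenic littermates, and run no-RT reactions to catch contaminating DNA. Then go ahead with your three tubes.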